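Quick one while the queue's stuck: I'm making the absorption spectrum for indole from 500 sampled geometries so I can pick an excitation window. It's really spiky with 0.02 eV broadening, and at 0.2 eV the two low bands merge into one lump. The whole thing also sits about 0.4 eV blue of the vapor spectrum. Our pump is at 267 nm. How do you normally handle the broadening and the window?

I'd use Gaussians of about 0.1 eV full width at half maximum, shift the spectrum to match experiment, and select within 0.05 eV of the shifted pump. Your 267 nm is 4.64 eV, so with a 0.4 eV offset the window is about 4.99 to 5.09 eV on your computed scale, or roughly 246 nm. An offset that size is common for indole, so just report it.

The spikes at 0.02 eV are sampling noise, since a nuclear ensemble can't give vibronic structure. Try 0.05 to 0.15 eV and keep the smallest width at which two random halves of the sample agree. Check whether your script means sigma or full width, because a sigma of 0.2 eV is a full width of 0.47 eV. La and Lb really do overlap, so a band with a shoulder is reasonable, and plotting their contributions separately is more useful than forcing two peaks.

Align the band maximum or overall envelope with the vapor spectrum, rather than the sharp Lb origin near 284 nm. Also check the state ordering, because methods often have different errors for La and Lb, and many TDDFT functionals reverse them. If the gap is badly wrong, one shift won't fix it, and I'd benchmark against CC2 or CASPT2 before running dynamics.

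Select from the unbroadened transitions, with probability proportional to oscillator strength, and start each run on the state selected. Expect mostly La character at 267 nm, but identify it by transition dipole or orbitals, since S1 and S2 swap character between geometries.

You may get only a few dozen initial conditions from 500 geometries. If that's too few, widen to 0.1 eV either side, or sample more geometries if excess energy matters to your question. For a very short pump, weight by its measured spectrum instead. Finally, move the window 0.1 eV each way to see whether the La/Lb mix depends much on your shift.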